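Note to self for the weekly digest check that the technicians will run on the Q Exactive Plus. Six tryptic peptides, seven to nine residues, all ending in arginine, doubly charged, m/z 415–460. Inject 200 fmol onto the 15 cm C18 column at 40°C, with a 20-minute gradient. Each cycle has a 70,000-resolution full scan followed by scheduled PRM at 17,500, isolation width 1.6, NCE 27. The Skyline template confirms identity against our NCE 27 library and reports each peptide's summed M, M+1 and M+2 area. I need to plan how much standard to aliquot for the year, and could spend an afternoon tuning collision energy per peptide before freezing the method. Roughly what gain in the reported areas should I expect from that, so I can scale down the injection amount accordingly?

The gain depends on which signal Skyline is integrating. M, M+1 and M+2 are precursor isotope peaks, extracted from your 70,000-resolution full scan. Those ions are measured without fragmentation, so the NCE setting does not enter into their areas. Tuning could brighten some PRM fragments, but in your template those serve to confirm identity.

Could the isotope areas instead be surviving precursor in the PRM spectra? That would make them sensitive to energy, but it fits your method poorly. For a doubly charged peptide, M+2 lies 1.0 m/z above M, outside the 0.8 on either side that a centred 1.6 window passes. Could tuning help indirectly, through sampling? Cycle time depends on transient lengths, fill times and the number of concurrent targets, and changing NCE leaves those essentially alone.

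The remaining way to save material would be if fragment identification were what limited the injection amount. However, short, doubly charged peptides ending in arginine generally give good y ions near NCE 27, and 200 fmol is typically far above what this instrument needs to confirm them. Moving the energies would also shift fragment ratios away from your NCE 27 library, which could worsen the matches. You could finish the afternoon with taller fragment peaks, cut the load accordingly, and find that the reported areas had simply fallen with the load.

Expect no gain in the reported areas. I am very confident of that, since it follows from how they are acquired. Skip the tuning, freeze the method at NCE 27 and keep injecting 200 fmol. Fifty-two runs put 10.4 pmol of each peptide on the column, although vial volume and repeats will set the real consumption. Assuming a 2 µl injection from 10 µl at 100 fmol/µl, prepare 60 single-use aliquots of 1 pmol, or 60 pmol for the year.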